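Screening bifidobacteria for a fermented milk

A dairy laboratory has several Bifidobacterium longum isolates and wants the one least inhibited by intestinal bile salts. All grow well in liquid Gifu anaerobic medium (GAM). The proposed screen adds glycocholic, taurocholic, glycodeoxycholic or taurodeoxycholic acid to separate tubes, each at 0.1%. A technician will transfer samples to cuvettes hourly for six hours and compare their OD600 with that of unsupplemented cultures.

One concentration needs changing: use glycodeoxycholic acid at 0.05%. At 0.1%, it can slowly turn GAM cultures solid, leaving nothing to transfer to the cuvette, whereas the lower level permits six hours of sampling. The other three salts can remain at 0.1%, including taurodeoxycholic acid, despite its shared deoxycholate core. Evidence for this behavior is thin and comes from lactobacilli. Before screening, therefore, incubate each medium for six hours with and without bifidobacteria, tilting and pipetting hourly. Reduce and retest any concentration that causes thickening.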